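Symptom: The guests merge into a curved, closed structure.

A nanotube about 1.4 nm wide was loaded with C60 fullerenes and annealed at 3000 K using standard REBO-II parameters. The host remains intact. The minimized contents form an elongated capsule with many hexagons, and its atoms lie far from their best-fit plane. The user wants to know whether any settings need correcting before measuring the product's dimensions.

Capsules arise when carbon eliminates dangling bonds by closing on itself. With hydrocarbon guests, this can signal that C–H bonds were weakened too far in an effort to speed fusion, stripping away the hydrogen that keeps ribbon edges open. Here the guests are pure carbon and the potential is unmodified, so that cause is absent, and changing C–H parameters would do nothing. Fullerenes ordinarily coalesce toward an inner tube. Keep the settings, separate the guest atoms from the host, and measure the capsule's length and diameter as usual.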